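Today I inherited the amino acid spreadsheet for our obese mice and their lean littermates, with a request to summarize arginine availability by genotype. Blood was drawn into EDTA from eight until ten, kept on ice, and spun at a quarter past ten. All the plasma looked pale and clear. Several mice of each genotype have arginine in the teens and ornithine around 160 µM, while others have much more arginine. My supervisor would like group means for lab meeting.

I should hold off on those means. Arginine normally exceeds ornithine, and mouse blood left on ice for about two hours can give precisely this reversal, with arginine below 20 µM and ornithine above 150 µM. Pale plasma does not rule it out. Arginase probably converts one into the other inside the tube.

I will check each mouse for a roughly preserved sum of the two, then calculate arginine/(ornithine + citrulline). Around 0.8 is typical on chow, and anything below 0.1 would deepen my suspicion. Because evidence for this artifact is thin, I can test it by splitting fresh blood from several mice per genotype between immediate separation and our longest hold.

I cannot rescue the spreadsheet with a multiplier, since tubes change unevenly, or assume that the plausible values escaped. At lab meeting I will explain that these are not validated circulating levels and propose another bleed. This time I will centrifuge every sample immediately, quick-freeze its plasma for storage at −80°C, and request prompt deproteinization on thawing.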